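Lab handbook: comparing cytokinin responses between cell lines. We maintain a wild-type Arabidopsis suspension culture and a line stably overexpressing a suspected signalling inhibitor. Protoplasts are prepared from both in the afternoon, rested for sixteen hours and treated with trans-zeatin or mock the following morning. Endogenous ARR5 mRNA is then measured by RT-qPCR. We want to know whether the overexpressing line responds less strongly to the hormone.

Keep the overnight schedule. A long rest causes trouble when protoplasts are transfected with ARR5 promoter-luciferase and read for light, because basal signal rises and masks induction, presumably through accumulated enzyme. That assay needs a start at about six hours and co-expressed ARR2. Here the readout is endogenous mRNA, which responds similarly after six or sixteen hours. No pool of reporter protein contributes to the measurement, so neither adjustment is called for.

1. Make at least three independent protoplast preparations per line, using cultures of the same age. Separate preparations capture biological variation that repeated PCR wells cannot.
2. Adjust them to equal density and rest them for sixteen hours under identical conditions. Check viability in the morning, since damaged cells could resemble inhibited ones.
3. Divide each preparation in two. Add trans-zeatin to 1 µM to one half and matched solvent to the other, so that each has its own baseline.
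4. Harvest all samples after the same interval, such as 45 minutes, and freeze them immediately. ARR5 is an early response gene, so uneven timing adds scatter.
5. Extract RNA, treat it with DNase and reverse-transcribe equal amounts. Include controls lacking reverse transcriptase to reveal genomic DNA.
6. Amplify ARR5 and two reference genes unaffected by treatment or genotype. Verify that primer efficiencies are close to 100 percent, as the calculation assumes this.
7. Calculate ΔCt = Ct(ARR5) − mean Ct(references), then ΔΔCt = ΔCt(zeatin) − ΔCt(mock). Fold induction is 2^(−ΔΔCt).
8. Compare ΔΔCt between lines across the independent preparations, and report mock levels too, because an altered baseline changes fold induction.

Reproducibly weaker induction supports reduced cytokinin responsiveness in the overexpressing line. Confirm that the candidate protein is present, and repeat with an independent line before attributing the difference to it.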